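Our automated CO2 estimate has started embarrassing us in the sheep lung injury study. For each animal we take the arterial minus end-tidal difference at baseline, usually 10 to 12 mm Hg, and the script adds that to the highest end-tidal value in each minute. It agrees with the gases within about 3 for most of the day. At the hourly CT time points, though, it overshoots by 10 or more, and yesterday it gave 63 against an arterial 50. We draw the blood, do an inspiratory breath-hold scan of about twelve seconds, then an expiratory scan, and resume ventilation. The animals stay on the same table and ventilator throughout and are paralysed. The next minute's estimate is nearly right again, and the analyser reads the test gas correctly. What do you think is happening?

Your script is most likely picking up the first breath or two after the breath-holds. During a hold, CO2 keeps entering the lung and gas mixes between well and poorly perfused regions, so end-tidal briefly rises to around arterial. The script selects that peak and adds a gap that has temporarily closed. Yesterday's 63 implies an end-tidal of 51 to 53, close to your arterial 50. The blood also predates the holds, so it misses any real rise.

To check, plot yesterday's breath-by-breath values against the scan times. You should see about 38 to 40 beforehand, a spike on resuming ventilation, and a decay over several breaths. If you only stored minute values, record a twelve-second hold without scanning.

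I would make three changes:

- Exclude the holds and the following 60 seconds, or longer if recovery is incomplete. Trigger this from the ventilator signal or an unusually long interval between breaths.
- Replace the maximum with the median of valid breaths, and recalculate the baseline offsets the same way.
- Pair each gas with the 30 to 60 seconds before the draw, and update the offset hourly, since dead space changes as injury develops.

For existing data without individual breaths, substitute the last complete minute before scanning, and use the measured arterial value for the CT time points.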